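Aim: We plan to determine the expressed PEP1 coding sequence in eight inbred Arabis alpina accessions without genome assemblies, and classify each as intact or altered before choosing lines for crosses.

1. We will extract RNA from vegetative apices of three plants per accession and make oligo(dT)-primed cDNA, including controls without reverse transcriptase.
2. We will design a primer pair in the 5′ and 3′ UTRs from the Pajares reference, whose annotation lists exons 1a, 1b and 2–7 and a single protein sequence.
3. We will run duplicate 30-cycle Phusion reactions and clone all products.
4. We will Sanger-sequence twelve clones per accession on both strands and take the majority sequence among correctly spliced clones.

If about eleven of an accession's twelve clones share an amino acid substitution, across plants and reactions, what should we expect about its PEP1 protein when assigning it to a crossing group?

Eleven matching clones from separate plants and reactions would convince me that the substitution is real. Phusion errors would not recur so consistently, and reading both strands deals with miscalled bases. Genomic contamination is covered by the controls and the requirement for correct splicing, while inbreeding makes ordinary heterozygosity unlikely.

What gives me pause is the annotation of exons 1a and 1b alongside a single protein. PEP1 is a MADS-box gene whose first coding exon supplies the DNA-binding domain. I read those labels as tandem copies of that exon, each able to begin a transcript and splice onto the shared exons 2 to 7. If both copies encode the same peptide in Pajares, the annotation would list just one protein. In another accession, one copy could mutate while the other remained intact.

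That changes what I can learn from counting clones. The two transcripts may differ in abundance, and a primer in one 5′ UTR may amplify the other poorly or miss it entirely. Either bias would repeat in every plant and reaction. An eleven to one split could therefore represent two real products, with the majority rule discarding the one that preserves function. Even twelve identical clones would not exclude this, since a transcript making up a tenth of the amplified pool would be missed more than a quarter of the time.

The position of the substitution is thus decisive. In exons 2 to 7, I would expect it in all full-length PEP1 protein, although it might be harmless. In the first exon, I would expect a substantial chance that the accession makes both altered and intact protein. I am fairly confident of this risk, but cannot tell which accessions retain the duplication without assemblies.

I would therefore classify shared-exon substitutions as altered, but leave any accession with a first-exon substitution unassigned until its first-exon copies have been sequenced separately from genomic DNA and their expression checked with copy-specific RT-PCR. If an intact copy is expressed, that line belongs in a mixed group and should not be crossed as though it lacked normal PEP1.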